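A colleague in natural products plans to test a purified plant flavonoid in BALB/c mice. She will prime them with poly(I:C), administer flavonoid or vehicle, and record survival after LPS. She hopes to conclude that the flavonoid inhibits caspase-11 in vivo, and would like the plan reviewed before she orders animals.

Most people would start with the lowest LPS dose that reliably kills controls, leaving plenty of room for rescue. Yet primed C57BL/6 mice remain dependent on TLR4 for death below about 25 mg/kg, where a TLR4 antagonist could mimic the result she wants. That boundary is known from one colony, and she will have to locate it in BALB/c.

She should pilot strain-matched wild-type, *Tlr4*−/− and *Casp11*−/− mice, giving intraperitoneal low-molecular-weight poly(I:C) at 10 mg/kg and, seven hours on, intraperitoneal LPS at 25 mg/kg in PBS. Recovery of *Tlr4*−/− mice calls for more LPS. A usable dose brings both them and wild types to humane endpoints while leaving *Casp11*−/− mice an advantage. Without one, survival cannot support her claim.

In C57BL/6, only about a quarter of *Casp11*−/− mice survive, so she should budget for a small effect. I recommend running the pilot, then comparing flavonoid, vehicle and an inactive relative in wild-type and *Tlr4*−/− mice for longer than 48 hours, with an enzyme assay to establish the target.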